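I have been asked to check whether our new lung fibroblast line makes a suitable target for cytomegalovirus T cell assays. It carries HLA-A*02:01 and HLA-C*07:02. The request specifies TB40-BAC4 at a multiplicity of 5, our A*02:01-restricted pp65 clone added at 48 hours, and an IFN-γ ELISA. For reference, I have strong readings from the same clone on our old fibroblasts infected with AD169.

I could wrongly condemn these fibroblasts, because the virus has changed too. Those strong readings probably owe much to AD169's heavy delivery of pp65. It is tempting to feel safe because TB40-BAC4 has no US2, US3 or US6, but US11 alone seems able to suppress a smaller antigen supply. I should be ready for background, even with IFN-γ-treated targets, and will load those supernatants neat.

What would show that the line is usable? I need it uninfected, peptide-loaded and infected with each strain. I also want an HLA-C*07:02-restricted IE-1 clone, as that allotype mostly escapes US11. To strengthen that control, I will give targets 300 U/mL IFN-γ for 72 hours before infection and wash before co-culture.

For each clone I will compute (infected − uninfected) / (peptide-loaded − uninfected). A pp65 value near zero, with peptide and IE-1 responses intact, would suggest that this particular epitope is poorly displayed.

I cannot assume that outcome, since findings are sparse and differ among labs. Engineered pp65-specific cells can respond during continuous co-culture. Using one stock, I will vary addition time, multiplicity and effectors in turn.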